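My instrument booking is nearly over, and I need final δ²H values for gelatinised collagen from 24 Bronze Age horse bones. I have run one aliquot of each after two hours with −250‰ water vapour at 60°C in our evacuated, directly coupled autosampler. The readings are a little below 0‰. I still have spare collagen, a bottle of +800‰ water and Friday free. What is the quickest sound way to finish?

A quick correction using the literature's 20% exchangeable hydrogen could leave your horses about 44‰ too high. Your online treatment probably exchanged only about 6%, within roughly 5–10%. The often cited 17–25% rests chiefly on offline techniques, perhaps with a contribution from re-adsorbed vapour, and halving it still overcorrects a typical sample.

Spend Friday measuring the fraction. Weigh 0.3–0.4 mg of each extract into silver capsules, alongside open keratin standards, caffeine and sealed reference waters. Flush at 200 mL/min for at least 20 minutes, evacuate, and give them two hours at 60°C with the heavy water. Remove leftover vapour and analyse over chromium at 1100°C without admitting air. Expect readings only about 60–65‰ above the first set.

For each horse, divide that rise by 1050α to get f, stating your fractionation factor α. Then report [δfirst reading − f(750α − 1000)]/(1 − f).

The low fraction rests mainly on one laboratory's experience, and findings elsewhere vary. Treat Friday's run as your check on it, and use the fractions you measure.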